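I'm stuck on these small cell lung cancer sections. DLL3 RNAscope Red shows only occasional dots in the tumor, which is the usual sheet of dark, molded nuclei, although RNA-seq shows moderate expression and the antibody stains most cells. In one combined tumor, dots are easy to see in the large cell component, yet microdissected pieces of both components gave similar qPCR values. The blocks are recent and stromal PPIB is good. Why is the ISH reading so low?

My best bet is that the dots are there but hidden by the hematoxylin. These cells have so little cytoplasm that most dots overlie dark nuclei, whereas large cells display them against pale cytoplasm. Similar qPCR values in the two components argue against a large expression difference, and the large cell staining shows that the probe and detection work.

Masking isn't certain in this tumor, but you can test it today, before restaining anything. Fast Red fluoresces, so photograph the same fields of the combined tumor in brightfield and through a TRITC or Cy3 filter at 40x or 60x. Image dapB at identical settings, and distrust signal that is diffuse or also appears in green. If many more dots appear in the small cells, masking is your answer: identify cells in brightfield and count in fluorescence. On future runs, dilute the hematoxylin to about 25% and stain for 15 to 30 seconds, still checking fluorescence before calling cells negative, or switch to fluorescent detection with DAPI.

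If fluorescence adds little, the pretreatment may not suit the small cells. Good stromal PPIB doesn't tell you whether RNA is accessible in a tightly packed tumor sheet. Look at PPIB within the small cells themselves, away from crush or necrosis, and in fluorescence, since it can be hidden too. If it is weak and the nuclei are intact, suspect underdigestion. On serial sections, compare your standard conditions, typically 15 minutes of retrieval and 30 minutes of Protease Plus at 40°C for the manual assay, with 30 minutes of retrieval and, separately, 40 minutes of protease. Run PPIB and dapB, and choose the condition giving the best tumor signal with preserved nuclei. If nuclei become hollow or ragged, you've gone too far.

Finally, small cells contain less RNA, so equal normalized qPCR values can still mean fewer dots per cell, and protein staining needn't track transcript counts. If tumor PPIB is good and fluorescence reveals nothing extra, compare the ratio of DLL3 to PPIB between components. Similar ratios would suggest the low counts are real.

If tumor PPIB stays poor after optimization, call the ISH uninterpretable there, try another block, and rely on the antibody and qPCR.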